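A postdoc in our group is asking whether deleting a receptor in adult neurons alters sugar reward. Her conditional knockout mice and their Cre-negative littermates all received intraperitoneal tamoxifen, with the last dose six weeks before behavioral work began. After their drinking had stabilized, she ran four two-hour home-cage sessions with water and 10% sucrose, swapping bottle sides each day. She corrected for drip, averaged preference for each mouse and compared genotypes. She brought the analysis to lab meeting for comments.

A preference score comes from two bottle losses, combined as 100 × sucrose / (sucrose + water). It falls when a mouse takes less sucrose or more water. The second route matters when an unfamiliar injection comes immediately before a short session, because even vehicle can increase water drinking and imitate a reward deficit. The remedy then is daily vehicle injection until water on injected days returns to its earlier range.

Here the last injection was six weeks before behavioral work, and both genotypes received it. Nothing was injected on any test day, so that immediate response cannot be contributing. Her sessions need no saline run-in.

The review therefore supports her analysis as it stands. She should keep one average per mouse, compare knockouts with their tamoxifen-treated littermates, and show the corrected sucrose and water volumes alongside preference. Lower preference accompanied by lower sucrose intake would be consistent with reduced reward, whereas a difference confined to water would point toward fluid regulation. She can proceed with the data she has.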